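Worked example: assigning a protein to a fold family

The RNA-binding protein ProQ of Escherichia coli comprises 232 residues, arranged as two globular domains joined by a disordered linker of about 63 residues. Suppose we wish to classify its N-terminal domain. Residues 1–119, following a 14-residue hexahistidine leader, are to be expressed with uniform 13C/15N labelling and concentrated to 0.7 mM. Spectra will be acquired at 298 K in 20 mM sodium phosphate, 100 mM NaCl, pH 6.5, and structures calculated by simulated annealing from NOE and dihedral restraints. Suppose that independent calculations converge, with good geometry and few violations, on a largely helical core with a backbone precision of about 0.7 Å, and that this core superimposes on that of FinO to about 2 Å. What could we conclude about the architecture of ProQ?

NOEs identify protons within roughly 5 Å of one another, so a well-restrained, convergent ensemble defines the fold of the construct in solution. Could truncation or tagging have changed that fold? This would require the domain to depend on the missing residues, or the leader to rearrange its core. However, the cut falls at a long disordered linker, short histidine leaders are usually flexible, and a damaged domain would hardly adopt FinO's fold by accident. Any contacts with the remainder of ProQ are unlikely to alter its topology.

We can conclude that ProQ has a largely helical, FinO-like N-terminal domain, flexibly tethered to a separate C-terminal globular domain.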